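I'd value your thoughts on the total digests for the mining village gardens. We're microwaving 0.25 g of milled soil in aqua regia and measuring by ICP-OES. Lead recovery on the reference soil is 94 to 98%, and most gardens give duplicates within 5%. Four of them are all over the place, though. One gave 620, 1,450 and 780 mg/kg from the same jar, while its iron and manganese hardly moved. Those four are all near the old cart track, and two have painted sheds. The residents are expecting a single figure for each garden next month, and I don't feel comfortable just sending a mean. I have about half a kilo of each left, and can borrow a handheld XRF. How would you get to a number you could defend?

I would grind a much larger portion more finely and digest several grams at a time. The scatter is almost certainly from scarce lead-rich grains, since recovery is good and iron and manganese are steady. One galena grain about 0.3 mm across could explain your high result. Ore or slag from the track is the likeliest source, with paint flakes possible by the sheds.

1. Spread out each soil and take 15 to 20 XRF readings at different spots. Spikes support the grain explanation, and a hand lens should help distinguish ore or slag from paint. Test the sheds directly too.

2. Dry the whole sample, sieve to 2 mm, and riffle out two portions of about 100 g. Avoid scooping, because dense grains settle.

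3. Mill each separately to below 75 µm under dust extraction, cleaning with sand between samples. Regrind anything left on the sieve, and weigh and analyse any flattened metal separately, since discarding it loses lead.

4. Digest three 3 to 5 g portions from each split by open reflux in aqua regia, at about 10 mL per gram, with blanks and your reference soil. That mass is too much for ordinary microwave vessels. If you only have the microwave, run about ten 0.5 g portions, provided the vessels allow it.

5. Aim for replicates and splits agreeing within about 10%. If they don't, mill the remainder and repeat, or send it out for a large-mass digest. XRF on cups of the milled soil makes a useful cross-check.

Then report the arithmetic mean with its 95% confidence interval, keeping the high results, because that lead is really there. If the interval straddles your guideline value, say so.

That figure still only describes the soil you collected, so take the XRF around those four gardens before writing. If the track edge or shed surrounds stand out, give residents the garden figure plus a note on where to avoid growing food or letting children play.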